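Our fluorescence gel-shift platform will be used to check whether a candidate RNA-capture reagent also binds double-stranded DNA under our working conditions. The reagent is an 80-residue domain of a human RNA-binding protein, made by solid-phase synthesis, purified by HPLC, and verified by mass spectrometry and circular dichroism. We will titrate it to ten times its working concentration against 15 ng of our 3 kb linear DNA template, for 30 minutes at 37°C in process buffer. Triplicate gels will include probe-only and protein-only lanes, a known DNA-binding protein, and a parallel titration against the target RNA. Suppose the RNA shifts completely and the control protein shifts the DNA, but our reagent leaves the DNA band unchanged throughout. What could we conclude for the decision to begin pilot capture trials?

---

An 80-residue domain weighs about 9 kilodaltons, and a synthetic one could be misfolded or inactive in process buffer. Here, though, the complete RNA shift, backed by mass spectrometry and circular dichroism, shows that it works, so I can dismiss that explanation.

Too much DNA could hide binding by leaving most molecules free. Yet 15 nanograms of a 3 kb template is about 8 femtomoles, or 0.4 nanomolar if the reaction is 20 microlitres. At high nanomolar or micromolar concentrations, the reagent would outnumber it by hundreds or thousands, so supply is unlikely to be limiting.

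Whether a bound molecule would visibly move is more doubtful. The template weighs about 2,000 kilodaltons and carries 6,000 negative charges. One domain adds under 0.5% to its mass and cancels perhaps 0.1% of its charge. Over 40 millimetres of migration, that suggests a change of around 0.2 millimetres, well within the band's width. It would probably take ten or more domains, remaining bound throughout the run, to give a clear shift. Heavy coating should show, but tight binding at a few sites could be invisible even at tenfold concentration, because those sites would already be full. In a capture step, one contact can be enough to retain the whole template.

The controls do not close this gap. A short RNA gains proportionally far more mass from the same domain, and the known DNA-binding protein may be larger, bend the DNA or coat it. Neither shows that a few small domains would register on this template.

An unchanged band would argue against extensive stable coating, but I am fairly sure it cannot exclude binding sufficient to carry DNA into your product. Is there any positive reason to expect such binding, though? A general attraction to the DNA backbone would act at thousands of overlapping sites and should tend towards coating as the concentration rises. A few tight sites would require specific recognition of duplex DNA, which nothing here suggests. The pilot is itself a capture experiment, so it would expose that exception directly.

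Could something in the preparation be occupying the binding surface and hiding an affinity for DNA? A domain purified from cells might bring cellular RNA with it. This one was built by solid-phase synthesis and purified by HPLC, so it has never met host nucleic acid, and its ready binding of the target agrees with a free surface.

You could conclude with good confidence that the reagent shows no appreciable binding to this template in process buffer at up to ten times its working concentration. Begin the pilot trials as planned, and cover the gel's detection limit by measuring template in the first eluate by qPCR, alongside a capture without reagent.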